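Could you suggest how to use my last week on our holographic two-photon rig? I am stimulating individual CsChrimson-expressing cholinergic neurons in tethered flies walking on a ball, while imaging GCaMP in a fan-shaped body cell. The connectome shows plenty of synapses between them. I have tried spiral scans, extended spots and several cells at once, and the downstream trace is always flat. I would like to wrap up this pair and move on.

Most people would raise the laser power, but inhibition in a living brain can conceal a connection however you deliver the light. Spend the week blocking it. Apply 150-300 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then repeat your stimulation in the drugs, imaging the dendrites at the contact. Treat driverless controls identically and accept only stimulus-locked signals, because spontaneous activity will increase. These doses are a starting point, so try both ends. A recovered response supports a suppressed pathway, possibly indirect, while another flat trace remains inconclusive. Report both conditions.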